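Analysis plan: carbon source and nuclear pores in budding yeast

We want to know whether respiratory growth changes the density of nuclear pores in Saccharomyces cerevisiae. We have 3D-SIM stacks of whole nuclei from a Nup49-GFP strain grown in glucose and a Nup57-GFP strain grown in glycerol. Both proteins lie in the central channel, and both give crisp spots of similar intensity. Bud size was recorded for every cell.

The natural first move is to compare the two sets of counts directly. That would confound diet with label, because different tagged nucleoporins can yield consistently different counts, even when they are equally bright partners. The evidence comes from fission yeast and is limited, so we will measure any offset here by imaging both strains together in glucose over independent cultures.

The main comparison will proceed as follows.

1. Grow the Nup49-GFP strain in both media for every experiment, and select cells at matching cell cycle stages.
2. Count spots with fixed settings, and divide by the area of their convex hull.
3. Divide each density by that experiment's mean glucose density.
4. Report these ratios across replicates, since counts also shift between repeats of one strain.
5. Repeat with Nup57-GFP against its own glucose control, and see whether the ratios agree.

We will also measure background-subtracted nuclear fluorescence per area in unreconstructed images. If it holds steady while spot density falls, pores may have clustered.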